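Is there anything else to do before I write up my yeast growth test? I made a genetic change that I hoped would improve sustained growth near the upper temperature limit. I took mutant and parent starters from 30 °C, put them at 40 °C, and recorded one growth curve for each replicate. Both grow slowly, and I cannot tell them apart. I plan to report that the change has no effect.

Give it a week of transfers first. A real thermotolerance advantage can be invisible during the first couple of days, possibly because cells still use machinery made at 30 °C.

Keep five separate lineages per strain at 40 °C. Every 24 hours, note the OD600 and dilute back to 0.1 in fresh medium. Simply incubating longer will not do, since saturated cultures hardly double. Aim for seven rounds, then compare the strains' 24-hour densities where they have levelled off. Nobody can promise your strain's timing, so graph every round and add more if needed.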